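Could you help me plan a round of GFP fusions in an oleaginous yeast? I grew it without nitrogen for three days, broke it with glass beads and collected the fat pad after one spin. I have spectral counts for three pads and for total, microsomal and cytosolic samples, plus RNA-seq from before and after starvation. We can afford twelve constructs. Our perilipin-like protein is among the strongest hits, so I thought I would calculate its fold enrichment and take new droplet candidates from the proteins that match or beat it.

Let abundance in the pad decide most of your twelve, and drop the perilipin threshold. In a crude preparation from bead-beaten cells, a real coat protein can show no enrichment over any control. A ratio compares shares of two samples. Contaminants reduce the coat's share of the pad, and detached coat or stray droplets may increase its share elsewhere, although these explanations remain untested. A cutoff near one would admit a great deal of background, while a strict cutoff could exclude the coat itself.

1. Stain the pad for intact droplets and confirm that the perilipin-like protein is abundant. If both checks pass, proceed even if its ratios are flat.
2. Retain proteins with at least two peptides that appear in all three pads.
3. Divide each count by protein length, then by the sum of those quotients in that sample. Average the replicates.
4. Divide pad abundance by total, microsomal and cytosolic abundance separately. Flag absences instead of dividing by zero.
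5. Admit a protein on any single ground: top 10% abundance, enrichment above tenfold against any control, detection only in pads, transcript induction above fivefold, or homology suggesting lipid function.
6. Put obvious contaminants aside, sort by pad abundance and fill most slots from the top. This step matters most, because many scarce proteins look enriched or exclusive without being droplet residents.
7. Where abundances are similar, favor enrichment against all three controls. Still test a few abundant, unenriched proteins, particularly coat-like ones.
8. Do not move a scarce protein up because starvation induces it, or an abundant one down because it lacks a hydrophobic anchor.
9. Image each fusion alongside a neutral lipid dye.

Expect only a minority to colocalize. Use your own yeast if possible, since another host may lack binding partners. This ranking rests on limited, retrospective algal evidence, so treat the cutoffs as provisional and see whether your successes cluster near the top. If a cleaner preparation strongly enriches the perilipin, ratios may deserve more weight.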